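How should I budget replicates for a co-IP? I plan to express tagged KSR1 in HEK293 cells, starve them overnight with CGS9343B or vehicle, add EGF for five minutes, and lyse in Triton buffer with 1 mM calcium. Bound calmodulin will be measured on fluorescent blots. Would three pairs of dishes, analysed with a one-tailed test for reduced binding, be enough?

Best answer: Your test fixes the direction of the drug effect before you know what stimulation does to the control. Inhibitors often just keep things as they were. If activation normally separates two proteins, keeping things as they were means recovering more of the pair.

That is how your proteins behave in fibroblasts overexpressing KSR1. EGF frees calmodulin within a minute, whereas cells given CGS9343B hold on to it, although their resting binding is no higher. HEK293 cells may differ, so treat this as a suspicion. If it holds, your effect will lie in the tail that you aren't testing, and no number of replicates will rescue you from reporting "no inhibition". Don't count on rebinding in the lysate to level the samples, either. The fibroblast difference outlasts hours on the beads.

Spend your first four dishes on EGF alone, harvested at 0, 1, 5 and 10 minutes. This tells you whether binding rises or falls, and when it has finished changing. Then budget at least twelve more, for vehicle and drug, each resting and stimulated, in three independent experiments.

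For each dish, calculate calmodulin over precipitated KSR1, scaled so that resting vehicle is 1. Take stimulated minus resting for each treatment, and compare those differences with a two-tailed test. Values near −1 for vehicle and 0 for drug, with matching baselines, would mean that the antagonist blocks release.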